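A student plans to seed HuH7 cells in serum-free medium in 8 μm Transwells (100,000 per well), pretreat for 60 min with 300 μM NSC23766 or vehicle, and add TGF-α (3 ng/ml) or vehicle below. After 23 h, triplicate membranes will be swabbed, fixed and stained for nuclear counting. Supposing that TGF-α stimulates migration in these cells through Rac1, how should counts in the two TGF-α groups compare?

NSC23766 hinders Rac1 activation by exchange factors such as Tiam1 and Trio, so it should weaken the protrusions that carry cells through the pores. Other exchange factors can escape inhibition, but preserving the full response would require them to supply nearly all the necessary Rac1 activity. At 300 μM, several times the concentration usually needed for inhibition, incomplete suppression is more plausible than none.

That dose could also injure cells over 23 hours without serum, lowering counts independently of migration. Substantial injury would exaggerate the difference without reversing it. The inhibitor-only wells and a parallel viability measurement would show how much of the decrease can be credited to motility. Differences in proliferation should contribute little in less than a day without serum.

The TGF-α wells pretreated with NSC23766 should therefore have clearly fewer nuclei on the underside of the membrane than the TGF-α wells pretreated with vehicle, provided the inhibitor remains present during the assay. Counts should fall towards the unstimulated level, although they need not reach it.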